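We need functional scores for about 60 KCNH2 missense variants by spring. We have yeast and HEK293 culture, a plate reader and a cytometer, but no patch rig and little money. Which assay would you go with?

I'd measure surface expression in HEK293 cells by flow cytometry. Most loss-of-function KCNH2 missense variants fail to traffic, and surface levels generally track patch clamp current well. Growth rescue of trk1Δ trk2Δ yeast is cheaper, but less proven for scoring variants. hERG supports only weak uptake, so it needs about 5 to 10 mM KCl rather than the usual 1 mM or less. Even that may not work in every setup, so if you try it, first titrate KCl with wild type, empty vector and a known inactive allele. For the flow assay:

1. Use hERG1a with an HA tag in the extracellular S1-S2 loop and a fluorescent reporter on the same transcript. Grow plasmids in a stable cloning strain at 30°C and sequence them fully, because hERG constructs tend to rearrange.

2. Pilot with wild type, untagged channel and trafficking mutants such as A561V and G601S. For clinical interpretation, add at least 11 classified benign and pathogenic controls, preferably 20 or more.

3. Transfect about 500 ng per well in 24-well plates. After 48 hours, detach without trypsin, which can cleave surface hERG, and stain live cells with fluorescent anti-HA for 30 to 45 minutes on ice. Include a viability dye.

4. Collect about 10,000 live, reporter-positive cells within a fixed expression gate. Subtract background and express median fluorescence as a percentage of wild type on the same plate, averaging three independent transfections.

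5. Retest low scorers by coexpressing tagged wild type 1:1 with untagged variant. Less signal than wild type plus empty vector suggests a dominant-negative effect.

The blind spot is channels that reach the surface but gate or conduct badly, so a normal score doesn't mean benign. G628S is a useful example to include. Follow up those variants with thallium flux if your reader has injectors and fast fluorescence kinetics, or send them to an automated patch clamp lab, which is better for subtle gating defects. If tagging gives trouble, a Western comparing the mature 155 kDa and immature 135 kDa bands is a cheap fallback.

Before ordering primers, check MaveDB and the published large-scale KCNH2 datasets, as many of your variants may already have scores.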